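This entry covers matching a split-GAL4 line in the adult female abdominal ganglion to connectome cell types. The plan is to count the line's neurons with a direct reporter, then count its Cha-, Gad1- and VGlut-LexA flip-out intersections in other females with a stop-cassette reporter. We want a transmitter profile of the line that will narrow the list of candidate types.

Report the parent and each intersection as separate counts, and do not convert them into a percentage profile. In at least one split-GAL4 line in this ganglion, the three intersections in females total almost double the parent, with Cha alone roughly matching it. Division would make that line wholly cholinergic and also mostly GABAergic, which no set of connectome types could match.

1. Count all four genotypes, giving the spread and number of animals for each. Gad1 viewed alone can look like an ordinary subset.
2. Add the three intersection means and compare the total with the parent mean. This can expose a mismatch, though it cannot identify which cells belong to the parent. An excess probably reflects labelling outside the counted pattern, but the parent may itself be undercounted.
3. If matching requires a fraction, stain about six ganglia per genotype for the reporter, GABA and nuclei. The GABA antibody works at 1:100. Staining lets you classify the parent's own cells.
4. Use identical imaging settings and count blind, so that neither settings nor expectations favour a genotype.
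5. Tally GABA-positive and GABA-negative reporter cells separately. Some Gad1 intersection cells do not stain, so genotype cannot substitute for scoring.
6. Compare the summed intersections with the recounted parent in each class. A fit in both makes nesting plausible without demonstrating it. If a clear excess persists, do not call the intersections subsets.
7. Whatever the outcome, calculate only the parent's GABA-positive fraction: its double-positive cells divided by all its reporter-positive cells. Here every cell in the numerator is also in the denominator.

Shortlist connectome types by morphology and by that measured fraction. Enter the intersection counts beside the shortlist, with no percentages and no leftover class to be matched.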